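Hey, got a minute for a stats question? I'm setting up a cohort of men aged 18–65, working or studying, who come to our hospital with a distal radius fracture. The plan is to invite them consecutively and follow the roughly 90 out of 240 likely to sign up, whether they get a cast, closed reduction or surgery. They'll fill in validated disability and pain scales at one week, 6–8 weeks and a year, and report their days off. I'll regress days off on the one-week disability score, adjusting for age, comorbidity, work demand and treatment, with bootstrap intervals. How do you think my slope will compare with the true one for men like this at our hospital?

I'd expect your slope to land reasonably close to the true one, with no particular reason for it to be too steep or too shallow.

Enrolling 90 of 240 does make me wonder whether your volunteers will be older or younger than the rest. That could shift the average days off, but you're estimating how days off change with disability, and age is already in the model. To move that slope much, you'd need both a marked age imbalance and a quite different relationship at different ages. Alternatively, signing up would have to depend on eventual time off beyond what the score and covariates predict. Nothing you've described points to either, particularly as you're inviting consecutively, before recovery is known, and adjusting for work demand and treatment.

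The main cost of having 90 men is precision. Your interval will be roughly 1.6 times as wide as with all 240, and bootstrapping suits the skew you'll get in days off. Go ahead, and report the adjusted extra days off per ten disability points with its interval.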